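A marker gets called specific after somebody has examined a limited set of cells. Take it somewhere new, and it may pick out populations that nobody examined.

In inflamed mouse skin, standard macrophage markers can appear on cells that also carry the neutrophil marker Ly6G and probably don't descend from monocytes. Leave Ly6G out of the panel, and those cells, with everything they do, go down as macrophages.

In the eye, the 12-kb Crx-Cre driver is used to delete genes in photoreceptors, but also deletes them in pigment epithelium and parts of the brain. With an essential gene, disordered retinal layers and stunting can follow, probably from that extra deletion. In both cases, the intended cell is held responsible for too much.

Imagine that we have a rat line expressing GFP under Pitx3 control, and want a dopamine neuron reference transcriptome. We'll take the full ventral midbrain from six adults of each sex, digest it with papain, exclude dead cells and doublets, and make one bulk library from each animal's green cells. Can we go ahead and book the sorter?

Once again a lone marker defines the population, so any other bearers will be averaged in. GFP corresponds to the macrophage stain or the Cre driver, and the mouse tells us who the extra cells might be. There, Pitx3-eGFP labels neurons low in dopamine transporter, about half of them non-dopaminergic, which weaken the pool's dopamine signature and strengthen its glutamate and GABA signatures. Adult isolation can lift them from around a tenth to a majority. For rats this is only a suspicion, but it means that a tissue survey, which serves for the Cre driver, won't suffice.

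Book a pilot first. Count GFP, TH and Slc6a3 overlap in age-matched sections through the midline, then cell by cell in a sorted aliquot. If the sort is mixed, index-sort and sequence single cells, summing each rat's counts from clusters that co-express Th, Slc18a2 and Slc6a3. Keep transporter-low clusters apart, and take subtype weights from the tissue.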